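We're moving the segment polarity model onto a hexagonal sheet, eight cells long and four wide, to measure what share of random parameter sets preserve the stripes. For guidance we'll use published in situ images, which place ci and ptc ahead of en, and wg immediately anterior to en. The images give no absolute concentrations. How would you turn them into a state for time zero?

You have components that are known to be present, in amounts that nobody has given you. Entering zero can feel like the neutral choice, but it is an extreme one. It forces a large initial adjustment, and when a system has several resting states, that adjustment can select among them.

For you, zero ci products would mean no CN to restrain en while WG spreads from its stripe. Stray en expression can become permanent, and the share you measure would undersell the network. On a four-cell repeat the reduction can be about sixfold. Its size on your sheet would need checking.

Let the images tell you which species are present, and let each parameter set tell you how much. Write the equations for ci, CI, CN, ptc and PTC in one cell with EN and HH absent, and solve for their steady state anew for every set. Root finding from several guesses is safer than integrating, as these species can oscillate. Fill every column except the en columns with that solution. Put wg and WG at 1 in every fourth column, en and EN at 1 immediately posterior, and all else at zero. Run the same sets with a zero background too, and report both shares.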